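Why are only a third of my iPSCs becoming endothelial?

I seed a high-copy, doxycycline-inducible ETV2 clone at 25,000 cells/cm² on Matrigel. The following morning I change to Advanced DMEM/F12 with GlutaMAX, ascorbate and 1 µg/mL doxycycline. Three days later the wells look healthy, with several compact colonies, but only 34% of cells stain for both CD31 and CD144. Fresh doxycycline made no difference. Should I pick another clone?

Change the medium first. Advanced DMEM/F12 can support poor ETV2 conversion, probably partly because it contains insulin. Seed 100,000–300,000 cells/cm² so the wells are almost confluent overnight, then give three days of plain, insulin-free DMEM/F12 containing just 1 µg/mL doxycycline. Purity above 90% is a reasonable goal. You will lose cells, but you can expand the survivors in endothelial medium afterward. Not every lab sees this benefit, so stain wells induced in each medium at the same density before you abandon the clone.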